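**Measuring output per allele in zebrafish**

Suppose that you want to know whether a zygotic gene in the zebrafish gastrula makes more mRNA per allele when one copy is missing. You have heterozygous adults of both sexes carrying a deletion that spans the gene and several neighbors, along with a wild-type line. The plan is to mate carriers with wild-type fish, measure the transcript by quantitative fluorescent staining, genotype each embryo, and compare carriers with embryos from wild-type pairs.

The most important choice is to use carriers of each sex in separate crosses. A single direction gives no sign of whether the answer depends on the transmitting parent. For snail in early Drosophila embryos, a balanced multigene deficiency gives a one-copy to two-copy ratio about 0.25 higher from the mother than from the father, enough to make partial compensation look complete. In zebrafish, such a shift is a possibility that one extra mating lets you check.

Mate carrier males to females of the wild-type line that produces your controls, and mate carrier females to wild-type males. Collect embryos at the same stage and stain them together with the controls. Keep the genotyped two-copy siblings from both crosses, as they show whether expression moves even when no copy is lost.

For each direction, calculate R as the mean one-copy signal divided by the mean two-copy control signal. Output per allele relative to normal is 2R, and the fraction of lost expression recovered is 2R − 1. Thus 0.5 means no compensation and 1 means full compensation.

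When the ratios agree as closely as your question requires, either will serve. When they differ, report both and provisionally adopt the carrier-father value, for which the mothers match those of the controls. Confirm it with a deletion of the gene alone if your conclusion rests on the number.

An allele that makes mRNA but no functional protein offers a check on the assay, since it should give about 0.5 if compensation requires feedback. That result would not clear other genotypes of a shift. One consistent direction can suffice for a difference between genotypes, but output per allele is a statement of amount. For this experiment, set up both matings from the start.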